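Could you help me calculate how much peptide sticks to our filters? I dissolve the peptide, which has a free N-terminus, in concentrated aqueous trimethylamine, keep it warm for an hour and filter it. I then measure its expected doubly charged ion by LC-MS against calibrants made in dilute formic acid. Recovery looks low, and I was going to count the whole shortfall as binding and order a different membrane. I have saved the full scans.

Before changing membranes, check whether some of the missing peptide passed through at a different mass. Trimethylamine can contain formaldehyde even when new or distilled. It adds 12.000 Da to N-termini by Schiff base formation, so monitoring only the expected ion would count converted peptide as bound.

1. Extract the signal 6.000 m/z above your doubly charged ion. Confirm it by accurate mass and by shifted b ions with unchanged y ions.
2. Add n-propylamine to your base at 7–9 mol% of the trimethylamine. Let it stand for 20 minutes at room temperature before introducing peptide.
3. Compare unfiltered peptide in treated base, untreated base and no base. Only untreated base should produce the adduct. Use a formaldehyde spike as a positive control.
4. Split the treated preparation, filter half and analyze both halves identically. Calculate the fraction lost as 1 − (filtered concentration/unfiltered concentration).

Few peptides have been examined for this reaction, and it is reversible, so it may explain only part of your shortfall. Switching to triethylamine could simply move the adduct to +26 Da.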